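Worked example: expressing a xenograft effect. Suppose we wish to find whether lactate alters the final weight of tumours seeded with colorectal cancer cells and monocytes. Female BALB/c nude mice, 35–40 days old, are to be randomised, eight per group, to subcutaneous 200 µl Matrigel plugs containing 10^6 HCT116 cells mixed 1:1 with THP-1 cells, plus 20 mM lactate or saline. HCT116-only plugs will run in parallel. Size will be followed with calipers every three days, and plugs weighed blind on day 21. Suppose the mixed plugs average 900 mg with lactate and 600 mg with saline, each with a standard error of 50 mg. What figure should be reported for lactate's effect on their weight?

Let's begin with what the balance responds to, which is everything in the plug: cancer cells, THP-1 cells, host tissue, fluid and leftover Matrigel. The lactate itself is only about 4 µmol, under half a milligram, so if it had no biological effect we would expect equal weights.

Could THP-1 cells contribute? They are a proliferating leukaemia line, so they could, although HCT116 grows aggressively in nude mice and probably dominates. To explain the whole gap, lactate would have to produce roughly a hundred million or more extra THP-1 cells. Even then, it would have increased the weight of the mixed plugs, which is what we asked. Composition matters only if we claim more colorectal cancer cells, and that would need histology. The HCT116-only plugs help us judge whether the effect depends on adding monocytes.

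We also injected roughly 200 mg of gel and liquid. If all of it persisted, the new tissue would be 700 versus 400 mg, a 75% increase. But we don't know how much remains, and an equal residue cancels from the absolute difference. It also legitimately belongs to final plug weight, so we have no reason to subtract it.

We therefore report that lactate increased mean day-21 mixed-plug weight by 300 mg, from 600 to 900 mg, making the plugs 50% heavier, or 1.5-fold. The standard error of the difference is √(50² + 50²), about 71 mg, which with 14 degrees of freedom gives a 95% confidence interval of roughly 150 to 450 mg.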